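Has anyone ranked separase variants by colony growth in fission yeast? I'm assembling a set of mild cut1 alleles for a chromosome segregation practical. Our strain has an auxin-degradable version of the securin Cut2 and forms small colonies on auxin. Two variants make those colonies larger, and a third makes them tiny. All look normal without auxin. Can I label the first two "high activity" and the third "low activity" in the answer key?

Those labels could be backwards. Securin supports separase function as well as inhibiting it, so reducing securin can leave either too little or too much activity. In budding yeast, deletion delays anaphase, whereas incomplete degradation can bring it forward. In the latter state, weaker separase improves growth.

That evidence comes from a narrow set of budding yeast experiments, and I wouldn't assume it transfers to Cut2. You can find out with one transformation.

Introduce an additional wild-type cut1 gene under its own promoter into your degron parent, preferably as a single integrated copy, and make a matched empty-vector strain. Spot serial dilutions beside your variants, with and without auxin, at the temperature the class will use. Choose a dose at which the control struggles but remains scorable.

If the added gene shrinks colonies on auxin, excess activity is limiting growth. Label your two good growers "lower activity" and the tiny one "higher activity." If it enlarges colonies, that reversed reading doesn't apply, and your original labels become plausible. If it makes no difference, leave the variants unranked.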